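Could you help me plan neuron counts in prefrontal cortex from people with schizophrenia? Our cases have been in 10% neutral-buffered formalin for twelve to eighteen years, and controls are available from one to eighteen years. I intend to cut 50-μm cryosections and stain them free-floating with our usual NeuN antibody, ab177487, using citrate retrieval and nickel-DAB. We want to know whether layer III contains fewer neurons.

Change your antibody first. Rabbit ab177487 works after a year in formalin but misses nearly every neuron from five years, so your cases would look falsely depleted. Use mouse Abcam ab104224 at 1:5,000 with an anti-mouse secondary, since it still works at twenty years.

Outcomes vary between laboratories, so pilot both antibodies on your eighteen-year blocks beside briefly fixed cortex, and take ab104224 forward if it reveals more neurons. Even successful NeuN staining fades, as does Nissl. Draw your controls from the twelve-to-eighteen-year range, matching them to cases by fixation time.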